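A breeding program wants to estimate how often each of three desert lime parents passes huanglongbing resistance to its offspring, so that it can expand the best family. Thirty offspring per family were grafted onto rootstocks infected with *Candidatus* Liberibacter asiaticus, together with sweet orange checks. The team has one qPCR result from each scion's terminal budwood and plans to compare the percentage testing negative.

Positive budwood has two possible origins here. The offspring may support infection, or it may merely hold living or dead bacteria, probably supplied by its rootstock. Let R be the resistant fraction and q the share of resistant offspring with positive budwood. Even if every susceptible offspring is detected:

Fraction with negative budwood = R × (1 − q).

The planned percentage therefore understates R, and differences in q could reorder the families. A stricter cutoff cannot eliminate q, because resistant scions occasionally read like sweet orange. Too few genotypes have been examined to assume a standard correction.

Estimate R directly instead. Assay leaves repeatedly, ideally for two years. Graft terminal budwood onto healthy sweet orange and assay recipients at 12 and 24 months. Finish by pruning scions to 5 cm above the union and assaying new leaves after 30 days. Provided the checks turn positive, count offspring negative on all three as apparently resistant (A), and those with reproducible leaf infection or comparable transmission as susceptible (S). Compare families using A/(A + S), reporting unresolved offspring separately.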